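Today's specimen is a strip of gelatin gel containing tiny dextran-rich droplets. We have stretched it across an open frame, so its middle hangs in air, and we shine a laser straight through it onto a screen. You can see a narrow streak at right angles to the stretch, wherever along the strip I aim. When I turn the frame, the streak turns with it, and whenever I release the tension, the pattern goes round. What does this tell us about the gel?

You would be right to hesitate if this pattern came from a rheometer with glass plates. There, the fixture or optics can make a narrow streak, even between crossed polarizers, and it can come and go as the plate turns. You would need empty-cell images at several plate angles before believing it.

But look at what our beam passes through. The gel hangs in air, so there is no plate to scatter from. Nor could a flare from the laser follow the frame as I turn it. This streak belongs to the specimen, and masking it would throw away our signal. We can proceed with the ordinary analysis.

First, photograph the screen at each extension, holding exposure and gain constant and avoiding saturation. Mark the beam center, and call the stretching direction zero degrees.

Second, measure the distance L from gel to screen. A point at distance r from the center has scattering angle θ = arctan(r/L), and its scattering vector has magnitude q = (4π/λ)sin(θ/2), where λ is our laser's wavelength.

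Third, pick a ring of q values that misses the beam stop and cuts cleanly across the streak. Use that ring for every photograph, and plot the mean intensity as you travel around it.

Fourth, find the two peaks, confirm that they are about 180° apart, and measure their widths at half height. Repeat with a fresh strip to see how much the values vary, and report them with the extension and q range.

Now, what does it mean? An object scatters most widely across its short dimension, so peaks at 90° and 270° indicate micron-scale structure elongated along the stretch, as we would expect from deformed droplets. Have we shown that the gelatin molecules are aligned? We have not, and for that you would turn to birefringence or X-rays.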